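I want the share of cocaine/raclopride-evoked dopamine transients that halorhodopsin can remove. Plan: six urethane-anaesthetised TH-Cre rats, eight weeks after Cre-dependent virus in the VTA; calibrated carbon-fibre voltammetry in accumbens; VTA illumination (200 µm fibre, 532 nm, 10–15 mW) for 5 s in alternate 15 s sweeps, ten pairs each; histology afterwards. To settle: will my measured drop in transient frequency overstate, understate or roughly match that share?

Your electrode reports dopamine oxidation at its surface, so the first question is what light would do if halorhodopsin were absent. A photoelectric artefact is unlikely because the electrode sits several millimetres from the fibre, where almost no green light arrives, and it would lack dopamine's voltammogram. Heating could alter VTA firing, but five seconds at 10–15 mW should give roughly a degree near the tip, and less across the nucleus. That might nudge the rate, but it is unlikely to mimic strong, prompt suppression. Without opsin, I would expect nearly equal rates in light and dark, which opsin-free rats would confirm.

Counting could also mislead. Shrunken transients might slip below threshold and exaggerate removal, while rebound firing could inflate the comparison rate. However, cocaine and raclopride produce large transients, and rebound should be over within a few seconds, before the next comparison window. Alternating sweeps also cancels slow changes in drug level.

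Your measured drop should roughly match the share that halorhodopsin can remove under these conditions. Compare the illuminated five seconds with the same five seconds of the dark sweeps, scoring transients by onset, and check that the surviving amplitudes are not crowding the threshold. The remainder need not be independent of firing, since some neurons will escape the virus or the light.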